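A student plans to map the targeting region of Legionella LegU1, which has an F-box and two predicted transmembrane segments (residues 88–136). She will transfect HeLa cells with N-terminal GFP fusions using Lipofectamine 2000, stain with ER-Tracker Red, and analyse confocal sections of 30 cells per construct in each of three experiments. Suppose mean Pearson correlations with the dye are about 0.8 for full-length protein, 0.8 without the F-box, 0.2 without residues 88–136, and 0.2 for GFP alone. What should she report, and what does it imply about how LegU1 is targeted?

She should report that GFP–LegU1 localizes to the endoplasmic reticulum in HeLa cells, that this requires residues 88–136, and that the F-box is dispensable. The result implies that the predicted transmembrane segments anchor LegU1 in the ER membrane, independently of the F-box's role in recruiting host ubiquitin ligase components.

The full-length protein and the F-box deletion both correlate strongly with ER-Tracker, at about 0.8. Removing residues 88–136 lowers the correlation to 0.2, the same as GFP alone, so no ER enrichment remains detectable. She should show representative images and the mean and spread of the three experiment means, treating experiments as the replicates.

Could GFP have produced the pattern? An N-terminal tag can interfere with an N-terminal targeting signal, but the candidate anchor here is internal, well away from the fusion junction. GFP alone does not accumulate at the ER, and every construct carries the same tag, yet localization is lost only when the hydrophobic region is removed. The tag therefore does not explain the difference, and ER residence is just what one would expect of a protein with such membrane segments.

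The deletion establishes that the region is necessary, although it does not test whether those residues are sufficient on their own. Her conclusion is that LegU1 is targeted to the ER through a mechanism that depends on its transmembrane region and does not need its F-box.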